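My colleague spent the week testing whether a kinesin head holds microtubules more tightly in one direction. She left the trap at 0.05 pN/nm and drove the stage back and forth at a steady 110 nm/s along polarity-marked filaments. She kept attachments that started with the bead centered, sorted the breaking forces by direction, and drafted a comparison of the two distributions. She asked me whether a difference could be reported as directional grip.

A hasty verdict would wrongly dismiss her comparison as a loading artifact. That concern arises when a trap jumps between positions and lifetimes are timed at the plateau. Force then arrives at thousands of piconewtons per second, which may change how the bond breaks and create an asymmetry that gentle loading does not show.

Her trap never jumps. Stiffness times stage speed gives a nominal 5.5 pN/s, and compliance will make the true rate lower. Each accepted attachment also starts unloaded. These are already slow ramps, so there is no spike to investigate and no reason to repeat the experiment under another protocol.

She should finish as planned, comparing the distributions with a Kolmogorov–Smirnov test and bootstrapping confidence intervals. If she wants release rates, she can use k(F) = r(F)p(F)/S(F), taking r from force slopes over the last 200 ms before rupture, p from the normalized rupture histogram, and S from the fraction lasting to F. A clear difference can be reported as directional grip under her conditions.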